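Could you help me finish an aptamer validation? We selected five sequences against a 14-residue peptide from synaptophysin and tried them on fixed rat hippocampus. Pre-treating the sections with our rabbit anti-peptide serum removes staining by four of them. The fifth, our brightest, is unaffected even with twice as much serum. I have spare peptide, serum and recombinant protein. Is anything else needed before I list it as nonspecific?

Yes, run two tests first. Your antibodies may cluster on half the peptide, leaving the rest available however much serum you add.

Prepare antibody-coated protein A beads with and without peptide, washing away anything unbound. Apply the fifth aptamer, wash, and measure eluted copies by qPCR. Divide copies with peptide by copies without. A high ratio, while a blocked aptamer stays near one, suggests separate epitopes.

Next, pre-incubate with 50-fold molar excess synaptophysin and stain with that mixture. If this staining fades too, and an unrelated aptamer's does not, retain your fifth sequence.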